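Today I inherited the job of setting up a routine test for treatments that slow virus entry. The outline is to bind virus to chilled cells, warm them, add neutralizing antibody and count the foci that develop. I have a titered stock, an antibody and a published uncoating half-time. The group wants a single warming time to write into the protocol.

I cannot treat uncoating as an upper limit. Astrovirus 1 can take nearly three times as long to escape serum as to release its genome, with a smaller gap for a monoclonal, while metapneumovirus can escape in minutes. With our virus, cells and fixed antibody conditions, I will try 0, 5, 10, 20, 60, 120 and 240 minutes, expecting almost no foci at zero. The protocol gets the time when antibody wells reach half the no-antibody count. If my warmed samples do not bracket that point, I will sample earlier or later.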